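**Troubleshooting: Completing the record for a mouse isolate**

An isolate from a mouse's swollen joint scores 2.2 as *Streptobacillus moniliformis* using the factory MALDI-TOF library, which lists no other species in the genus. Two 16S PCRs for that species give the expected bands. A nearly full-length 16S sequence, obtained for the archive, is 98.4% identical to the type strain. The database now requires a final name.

**Immediate action:** Enter "*Streptobacillus* sp." and put the presumptive species in the comments, whatever the host.

**Explanation:** The software can only choose among the entries it holds. Distant relatives score poorly, but a sister species may share enough peaks to pass, and conserved primer sites can yield both bands. True *S. moniliformis* is normally almost identical to its type strain in 16S, so 98.4% calls for further work.

**Resolution:**

1. Verify that the sequence cleanly covers the first 300 bases, where most differences lie.
2. Build a bootstrapped maximum-likelihood tree from aligned, concatenated *groEL*, *recA* and *gyrB*, including type strains and several confirmed isolates. Require placement inside the species cluster, since an adjacent branch may be another species.
3. If doubt remains, calculate average nucleotide identity to the type strain both ways. Values below 95–96% indicate a different species.

Biochemical panels and G+C content cannot settle this.

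**Limits:** The error's frequency is unknown, and experience elsewhere is mixed. Check your own system by adding sequence-confirmed spectra and seeing whether the closest relative separates.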